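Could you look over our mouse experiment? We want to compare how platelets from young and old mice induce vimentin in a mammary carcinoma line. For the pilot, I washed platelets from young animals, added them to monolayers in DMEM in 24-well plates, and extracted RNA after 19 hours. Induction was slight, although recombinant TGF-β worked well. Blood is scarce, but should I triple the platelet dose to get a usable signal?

Save the blood and test the medium first. At around 1.8 mM, the calcium in DMEM can blunt induction, probably because washed platelets activate on their way to the monolayer. Binding most of it with EGTA may help. Support for this is limited and early activation has not been shown directly, so confirm the benefit with your mouse platelets.

1. Keep the washed platelets at room temperature at 4 × 10⁸/mL in PBS containing 0.2% disodium citrate and 1% BSA.
2. Assign replicate wells to 0, 1, 1.5, 2, 2.5 and 3.5 mM EGTA. Every dose needs a buffer control, a platelet condition and a 20 ng/mL TGF-β condition. This series matters most, because about 2 mM may strengthen the signal while anything over 3 mM may all but remove it.
3. Feed the confluent cells 220 µL of fresh medium.
4. Pipette in the EGTA just ahead of the platelets. The volume is the target concentration times the final volume, divided by the stock concentration. For 2 mM in 250 µL, use 5 µL of 100 mM stock.
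5. Add 12.5 µL of platelets and enough buffer to reach 250 µL, giving 2 × 10⁷/mL. Match the buffer and volume in the controls.
6. Wash the platelets away at 18–20 hours and extract RNA. A five-hour harvest would be too soon for vimentin.
7. Take the dose with the greatest platelet response at which the cells stay attached and both controls resemble their EGTA-free counterparts.
8. At that dose, pretreat extra wells with 5 µM SB431542 for 30 minutes to see whether the response depends on TGF-β signaling.

Use the same dose for both age groups, and titrate again if you switch media. If the fold change stays low, check whether your untreated cells already express plenty of vimentin.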